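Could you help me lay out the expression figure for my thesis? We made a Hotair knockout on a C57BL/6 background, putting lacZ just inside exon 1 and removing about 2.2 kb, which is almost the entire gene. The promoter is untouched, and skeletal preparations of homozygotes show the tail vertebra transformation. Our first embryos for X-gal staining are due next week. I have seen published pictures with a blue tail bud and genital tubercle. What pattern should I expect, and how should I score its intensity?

Expect little or no specific staining, and hold off on the figure. Your design matches the near-complete Hotair replacement, which produces the tail phenotype but does not report expression. The tail bud and genital tubercle pattern belongs to a smaller replacement starting in exon 2. Neither your intact promoter nor your skeletons show that lacZ is expressed.

1. Map both breakpoints against the exons, and note how much of exon 1 and the first intron is gone. Then read the methods behind those pictures to establish which allele was photographed, since one paper can describe several.

2. Use next week's embryos as a pilot. Stain about five heterozygotes near embryonic day 12.5 for up to 24 hours. Process wild-type littermates and embryos from a proven lacZ line in the same solutions.

3. Make "no specific staining" an explicit scoring outcome. Grade intensity only where the signal exceeds that of the wild types, so that faint background does not become an expression domain.

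4. Detect the endogenous RNA by in situ hybridization in stage-matched wild types. This is where you should expect tail bud and genital tubercle signal.

5. Read the results together. If the positive control is blank, fix the staining. If it stains and the RNA is present while your heterozygotes are blank, suspect the allele. If the RNA is also missing, check the probe and try other ages. Should your embryos stain, trust the pattern only as far as it matches the RNA.

6. Build the expression figure from in situ hybridization or an exon 2 allele, and use your deletion for the phenotype chapter, where its completeness is an advantage.

In the thesis, describe loss of regulatory or splicing elements as a possible cause that remains untested. Direct evidence for the failure comes from Hotair alone, and exon 1 reporters at other genes commonly work.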